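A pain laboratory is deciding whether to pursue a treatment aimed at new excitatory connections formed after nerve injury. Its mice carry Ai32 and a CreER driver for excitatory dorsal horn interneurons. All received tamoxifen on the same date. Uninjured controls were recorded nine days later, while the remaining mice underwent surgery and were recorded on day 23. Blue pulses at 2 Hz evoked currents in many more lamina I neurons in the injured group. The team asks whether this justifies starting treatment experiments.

**Question 1. Does the difference show that injury created connections?**

It does not, because the groups also differ in time since recombination. Photocurrent grows for weeks after tamoxifen, probably as opsin accumulates. The rough relation I (pA) = 9 × days − 53 predicts about 30 pA in controls and 150 pA in injured mice.

A pulse depolarizes a cell by ΔV ≈ I × R × (1 − exp(−t/τ)). Assuming an input resistance R of 1 GΩ, a duration t of 5 ms and a membrane time constant τ of 30 ms, those currents give roughly 5 and 23 mV. Identical wiring could thus appear silent in controls and active after injury. The relation describes only one line over about days 7 to 24, so it illustrates the risk but cannot correct these data.

**Question 2. How should the comparison be rebuilt?**

Above all, both groups need the same interval after tamoxifen, lasting at least three weeks. The team should select it by measuring peak photocurrent in labelled cells during 500 ms light steps at −70 mV and plotting this against days since induction.

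Next, they should measure spike probability and jitter from rest at 0.1, 2 and 10 Hz in each group, using the experimental illumination. Waiting does not make 2 Hz safe. Constitutive Nts-Cre cells often fail at that rate in unsliced cord, although calretinin and parvalbumin cells manage 10 Hz in slices under other lighting. The cause of that difference is untested.

**Question 3. What would justify the treatment experiments?**

The team should remap at a rate both groups follow, beginning with ten 5 ms pulses at 0.1 Hz. They should identify direct inputs by short, steady latencies and confirm them with tetrodotoxin plus 4-aminopyridine, without demanding high-frequency following. If injured mice still show more direct input when presynaptic firing is equally reliable, the idea is worth pursuing.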